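# Pyocyanin in SERS spectra of washed, dried bacteria

Washing does not guarantee a nucleobase spectrum. When *Pseudomonas aeruginosa* PAO1 is washed, dried with citrate-reduced silver colloid and measured at 785 nm, pyocyanin dominates at 6 hours of culture. It is insignificant at 3 hours and at 24 hours, even though the 24-hour broth is blue-green. Broth colour is therefore a poor guide to assigning bands.

Drying kills most *P. aeruginosa* cells, with or without silver, and cells dried with colloid show holes. It may release stored pyocyanin, but this has not been shown. The pigment could instead be bound to the cell surface or secreted after washing, so do not treat the signal as a measure of intracellular content.

The timing is known for PAO1 under one set of culture conditions, and is not established for other media, undried cells or other substrates. The usual nucleobase assignment suits some other *P. aeruginosa* isolates, and *Streptococcus pneumoniae* spectra can barely change with growth phase.

Compare harvest times on three separate days, then fix one. Six hours usually gives better day-to-day consistency than 3 or 24 hours, though not for every isolate. Match cell density too, because a five- to tenfold rise from a few times 10⁸ CFU/mL can change the band pattern.

A workable preparation starts cultures at optical density (OD) 0.15 and adjusts each harvest to OD 0.3. Spin 1 mL at 9,000 × g for 3 minutes and wash three times in water, since medium mimics bacterial bands. Mix the pellet with 80 µL of colloid. Within 10 minutes, spot 10 µL drops on aluminium foil, then air dry for 90–180 minutes. Measure the dried ring with a spot about 60 µm wide. For a wash control, mix 60 µL of the last wash, filtered at 0.22 µm, with 80 µL of colloid and dry it the same way.

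To check your isolate, measure 3, 6 and 24 hour harvests beside the wash control, blank colloid and a pyocyanin standard.

- If pyocyanin appears only with cells, treat it as cell-associated.
- If it also appears in the wash, wash more and retest.
- If it never appears, compare with nucleobase standards, without concluding that the strain makes none.

If you cannot run this check, harvest at 6 hours at OD 0.3, expecting that pyocyanin may dominate in a producing strain. Consider it alongside the guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹, and keep assignments provisional until the whole pattern matches standards on your own colloid.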